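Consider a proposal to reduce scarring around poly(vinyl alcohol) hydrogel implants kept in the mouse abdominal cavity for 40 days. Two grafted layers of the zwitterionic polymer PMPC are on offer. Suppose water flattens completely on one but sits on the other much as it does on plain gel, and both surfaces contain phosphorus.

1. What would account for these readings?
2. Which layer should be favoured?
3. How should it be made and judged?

1. Such readings arise from chain length. Micrometre PMPC wets this gel perfectly, while nanometre PMPC barely affects wetting. Phosphorus shows that both are present.

2. Favour the thin layer, which prevents encapsulation of this gel in the mouse abdomen at 40 days. The thick one yields capsules several times thicker than plain gel does, so wettability points the wrong way.

3. Add free initiator at one tenth of the monomer concentration to limit growth. Implant beside plain gel, and retain the coating only if capsules are less frequent and thinner.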